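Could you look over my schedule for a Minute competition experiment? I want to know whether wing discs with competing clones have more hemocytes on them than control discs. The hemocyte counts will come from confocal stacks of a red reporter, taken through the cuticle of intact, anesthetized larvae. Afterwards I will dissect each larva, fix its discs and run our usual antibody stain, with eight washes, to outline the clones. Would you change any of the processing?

I would leave it alone. Washing becomes an issue when hemocytes are counted on fixed discs, where a few gentle washes leave more on competing discs than on wildtype ones and further washes deplete both. That pattern varies between labs, so it calls for your own wash series if you ever count that way. Your numbers, however, come from intact larvae before dissection, and no later wash can alter those images. Use matching imaging settings for both groups, score the stacks blind, and stain the clones with your usual eight washes.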